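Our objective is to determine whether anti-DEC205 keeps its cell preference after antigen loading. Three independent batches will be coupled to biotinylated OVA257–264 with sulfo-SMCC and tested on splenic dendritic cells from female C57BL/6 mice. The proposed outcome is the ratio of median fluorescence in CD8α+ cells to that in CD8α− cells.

A ratio above one will not be accepted as proof of specificity. This conjugate leaves CD8α+ cells brighter while also attaching to both subsets through its peptide, and chilling does not prevent that attachment.

The design will therefore add anti-DEC205 coupled to the 36-residue peptide that includes OVA257–264 and OVA323–339, a substitution that removes the unwanted binding. Each conjugate will be paired with an equivalently loaded isotype, with bare anti-DEC205 as the reference pattern. All staining will be on ice at 30 nM. Parallel wells will receive either unlabelled anti-DEC205 (100 µg/ml) or free unmodified OVA257–264 (15 µM) 15 minutes in advance.

We will tabulate fluorescence by subset, batch and competitor. For the short peptide, we expect weak isotype staining of both subsets and residual signal after receptor blockade. Any later version bearing CpG will need its own assessment, because CpG binds by a different route.

A batch will pass when its pattern matches bare antibody, its isotype stays at background, and receptor blockade is complete. Long-peptide batches meeting these criteria will be used for subsequent binding work.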